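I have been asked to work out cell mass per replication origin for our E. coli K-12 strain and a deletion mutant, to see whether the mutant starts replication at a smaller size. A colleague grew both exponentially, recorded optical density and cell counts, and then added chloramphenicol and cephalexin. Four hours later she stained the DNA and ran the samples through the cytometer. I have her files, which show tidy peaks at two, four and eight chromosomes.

Mass per origin is optical density divided by cells per ml and by origins per cell, all at drug addition. Do these files give me that last number?

Probably not. Chloramphenicol stops translation almost immediately, but lets initiation continue longer than rifampicin does. The extra rounds finish too, so tidy peaks cannot reassure me. If the count is a quarter too high, mass per origin comes out a fifth too low, which looks just like early initiation. I cannot assume the error cancels between strains.

I will regrow both, add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together, and wait about four hours. Then I will calculate Σ n·f(n), where f(n) is the fraction with n chromosomes. Unresolved mutant peaks would stop me, since overactive DnaA can defeat rifampicin.

Laboratories disagree about the drug difference, so half of each culture will instead get chloramphenicol (200 µg/ml) with cephalexin, and I will compare means. Meanwhile, assuming division stopped and forks finished, her files give upper bounds on origins and therefore lower bounds on mass per origin.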